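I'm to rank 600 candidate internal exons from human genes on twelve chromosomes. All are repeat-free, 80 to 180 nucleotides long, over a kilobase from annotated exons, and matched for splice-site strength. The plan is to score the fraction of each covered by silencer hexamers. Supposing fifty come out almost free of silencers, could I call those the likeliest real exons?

The obvious worry is that some simply have better splice sites, but the matching takes care of that.

What bothers me is that I'd be comparing raw levels from many different neighbourhoods. Any such reading mixes what belongs to the object with what belongs to its surroundings, so ordinary objects in favourable places rise to the top.

Here the surroundings are introns. A stretch of silencer-poor intron will give me a silencer-poor candidate whether or not it is ever spliced. My fifty could include many of those, while a real exon that dips well below silencer-rich flanks gets left out. I could only conclude that they have few silencers.

Real exons tend to differ from their own flanks and most pseudo-exons don't, so I'll score that difference. I'll trim 3 nucleotides from each exon end and take 100 intronic nucleotides per side, skipping the 20 before the exon and the 6 after. Counting each covered position once gives me coverage De for the exon and Di for the pooled flanks. The score is (De − Di) / max(De, Di), or zero if both are zero. I'll rerank all 600, starting with a cutoff near −0.22 and favouring those below it.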